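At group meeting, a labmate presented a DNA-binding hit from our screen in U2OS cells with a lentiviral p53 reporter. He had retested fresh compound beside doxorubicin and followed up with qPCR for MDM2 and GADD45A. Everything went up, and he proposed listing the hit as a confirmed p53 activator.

Run both readouts in parental and matched p53-null cells before listing it. Use etoposide as the benchmark, since it causes DNA breaks with histones left in place and should lose its reporter response in the null cells. The hit earns its label if its response vanishes too. Anything left is p53-independent.

The follow-up could not distinguish these outcomes. Doxorubicin and other intercalators that unsettle nucleosomes can bypass p53 at integrated reporters, and at least one bypasses it at endogenous genes. Not every lab sees this, so test it in our U2OS stock.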